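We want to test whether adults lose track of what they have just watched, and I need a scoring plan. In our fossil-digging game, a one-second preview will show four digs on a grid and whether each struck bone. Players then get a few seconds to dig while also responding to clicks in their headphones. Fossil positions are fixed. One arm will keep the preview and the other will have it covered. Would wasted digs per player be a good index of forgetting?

Repeating a preview exactly, barren squares and all, wastes digs but requires remembering every square. Some 14% of adults do this habitually when the preview is covered, and few when it isn't. Your index would spread their waste over the whole arm and make it look like shared forgetfulness.

Use previews with zero, one, two, three and four fossils in equal numbers, under the same instructions and clock for both arms. Separate fossils overlooked from barren digs repeated. Then identify each player who repeats the entire preview on at least half of the trials that show a barren dig. This picks out habitual copiers, though other thresholds and designs remain uncompared.

Check their frequency in each arm. Where both have hardly any, use the two error averages, but withhold the word forgetting, since imperfect copiers may be hiding among them. Where either has a sizeable share, break out their results. Covering may alter their aim or overtax their memory for outcomes, and this check cannot say which, so retain them in the overall comparison as well.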